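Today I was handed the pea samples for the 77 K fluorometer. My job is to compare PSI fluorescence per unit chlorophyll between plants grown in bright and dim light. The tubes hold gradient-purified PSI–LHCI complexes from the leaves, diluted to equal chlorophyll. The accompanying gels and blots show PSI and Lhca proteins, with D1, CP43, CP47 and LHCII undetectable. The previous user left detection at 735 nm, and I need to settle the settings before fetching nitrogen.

These preparations contain no detectable PSII, which settles my choice. With frozen leaves, I would worry about PSII's long tail running under and beyond the PSI band. I would then find the Fv/Fm minimum near 750 nm and fit the PSII share that remained. Here nothing supplies that tail, so moving off the peak would only cost signal, and there is no share to fit. I will keep 735 nm, subtract a buffer blank, and compare replicate intensities using the same geometry, excitation and gain.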